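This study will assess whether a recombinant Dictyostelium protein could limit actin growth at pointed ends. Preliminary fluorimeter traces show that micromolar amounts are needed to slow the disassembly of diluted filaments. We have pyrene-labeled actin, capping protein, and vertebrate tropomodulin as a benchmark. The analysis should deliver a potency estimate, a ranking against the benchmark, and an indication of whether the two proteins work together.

Base the ranking for growth on a separate elongation titration that starts at low nanomolar concentrations. Stopping addition can take a hundredfold less protein, or even less, than slowing loss. The preliminary traces could therefore give the wrong order, and doses chosen from them might all be saturating.

1. Incubate seeds (0.8 µM F-actin, 8 nM capping protein) with each dose. Add 2 µM monomeric actin (8% pyrene-labeled) in polymerization buffer and take the initial slope. Span nanomolar to micromolar doses, extending the series until the midpoint is bracketed.
2. For disassembly, polymerize 10 µM actin (20% labeled) with 0.1 µM capping protein. Incubate with the candidate, dilute below the pointed-end critical concentration of about 0.6 µM, and fit a single exponential.
3. Run tropomodulin through both assays.
4. Divide each rate by that assay's control without test protein to obtain r. Fit r = 1 − A·c/(K + c), with concentration c, maximal fractional inhibition A, and midpoint K.
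5. Tabulate both rankings, labeling K an apparent dissociation constant for elongation and a half-maximal inhibitory concentration for disassembly. If only the first is low, conclude that the protein blocks growth potently but stabilizes poorly.
6. Verify unchanged barbed-end growth by single-filament microscopy, and assess monomer binding by sedimentation velocity. Tens of nanomolar protein cannot sequester much of 2 µM actin. Test higher doses for nucleation, because new barbed ends could hide inhibition.
7. Repeat the disassembly series with a fixed, partly inhibitory dose of tropomodulin. A reduced midpoint will suggest cooperation, while added protection alone will suggest coexistence. The answer may depend on the isoform.

The gap between assays is known from just one protein family in vitro, so no conversion factor will be applied, and this candidate may prove weak in both. Claims about true affinity will require direct binding measurements. Claims about protecting shrinking filaments will rest on disassembly.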